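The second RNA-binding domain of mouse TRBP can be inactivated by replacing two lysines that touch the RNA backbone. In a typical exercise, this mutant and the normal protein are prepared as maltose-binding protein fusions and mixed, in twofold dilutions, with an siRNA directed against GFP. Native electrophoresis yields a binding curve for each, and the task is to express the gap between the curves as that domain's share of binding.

Such curves arise from counting shifted RNA, however many proteins each molecule carries. Inactivating a TRBP domain can apparently promote multimers, so the weaker binder may give a single, slower band containing extra protein. Therefore, pass both proteins' binding mixtures through a size-exclusion column at concentrations below, at and above their midpoints. Progressively earlier elution suggests growing assemblies. The quantity RT ln[Kd(mutant)/Kd(normal)] reflects the domain's share only if both complexes have the same protein-to-RNA composition. If they differ, state the sizes and apparent affinities, and leave the share unassigned.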